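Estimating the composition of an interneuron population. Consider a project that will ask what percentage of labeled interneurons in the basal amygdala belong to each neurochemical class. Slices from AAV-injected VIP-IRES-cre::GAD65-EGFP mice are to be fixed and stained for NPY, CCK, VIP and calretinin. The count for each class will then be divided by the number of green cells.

This denominator includes many principal neurons. In such slices, about a third of green cells stain for CaMKII, and firing and morphology independently identify about a quarter of patched green cells as principal neurons. The planned classes together cover only about a third of green cells, and a panel confined to them makes all the rest look like unclassified interneurons.

The panel therefore needs a principal cell marker. Co-stain sections from about three mice for CaMKII (Abcam ab52476, 1:250) and GABA or GAD67. Confirm good staining in the surrounding principal neurons, score about 100 green cells per mouse, and record the fraction that contain CaMKII but lack the GABAergic marker.

In the main count, accept a green cell as an interneuron only on positive marker evidence. Some green cells stain for neither CaMKII nor the subtype markers, and they remain unidentified unless GABA or GAD67 places them. Tabulate principal and unidentified cells on their own rows, and express each class as a percentage of the confirmed green interneurons.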